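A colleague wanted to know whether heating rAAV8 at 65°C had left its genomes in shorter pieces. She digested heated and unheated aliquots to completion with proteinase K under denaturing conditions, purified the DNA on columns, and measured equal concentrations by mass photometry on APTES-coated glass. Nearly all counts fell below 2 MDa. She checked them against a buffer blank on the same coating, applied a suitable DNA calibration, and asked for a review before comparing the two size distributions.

A hasty tally of low-mass counts overstates AAV breakdown when capsids are repeatedly touching and leaving bare glass. Those contacts appear to generate a broad background at both positive and negative masses, which a buffer blank cannot reproduce. Heating can also make capsids stick, so the background differs between treated and untreated samples.

Here, however, both aliquots were fully digested and their DNA was purified before measurement. No capsids reached the coverslip, so there is no capsid contact background for heating to change. Her blank is the appropriate check for counts from the buffer, coating and instrument, and DNA is expected in this mass range.

She should go ahead as planned. She can exclude the range where the blank contributes appreciably, locate the full-length genome peak, and divide the counts below that peak by all DNA counts, using identical windows for both samples. A reproducibly larger fraction after heating indicates more short DNA in the recovered material, within the size range the instrument detects. No analysis of capsid unbinding is needed.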